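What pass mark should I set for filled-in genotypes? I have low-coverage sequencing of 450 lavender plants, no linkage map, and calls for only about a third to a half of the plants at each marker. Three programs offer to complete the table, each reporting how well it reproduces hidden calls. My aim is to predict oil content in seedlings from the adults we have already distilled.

Don't set one. A program with essentially zero median per-marker R² may still help, because trait models pool information across the genome. Sparse tables like yours depress that score while leaving the most room to beat marker means. Even the best reconstructor needn't be the best predictor.

Complete the adult and seedling genotypes together, phenotypes excluded, using each program and also plain means. Include random forest regression if possible. Then repeatedly withhold the same adults from every version, predict their oil content by ridge regression, and choose by predictive correlation. That also checks whether this experience from cereals carries over to lavender.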